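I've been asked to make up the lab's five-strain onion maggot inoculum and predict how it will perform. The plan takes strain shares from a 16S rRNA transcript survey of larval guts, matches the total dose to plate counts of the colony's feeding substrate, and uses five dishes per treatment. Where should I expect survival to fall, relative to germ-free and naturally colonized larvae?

Too many bacteria overall would be the obvious worry, but the dose matches what these larvae normally feed in.

How that dose is divided bothers me more. I'd be inferring how many cells there are from how much of something they make, and that always flatters the big producers. Since rRNA content shifts with taxon and growth state, the transcript survey could hand most of my inoculum to one strain, perhaps not even the most numerous one in the gut.

My instinct was to predict survival somewhere between the controls, but germ-free isn't a floor. RNA-based proportions can take onion maggots well below it, by a mechanism nobody has pinned down, while the same strains in DNA-based proportions can approach the natural community. I could end up condemning a sound set of isolates.

So I'll ask for a DNA survey of replicate gut pools and calculate each share as its mean abundance over the five-strain sum. I'll grow the strains separately, equalize viable counts in nutrient-free buffer, and mix by volume. Other groups' findings are mixed, so near-natural survival is only a prediction to check. I'll compare survival and weight with both controls, and cut back the leading strain first if they disappoint.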